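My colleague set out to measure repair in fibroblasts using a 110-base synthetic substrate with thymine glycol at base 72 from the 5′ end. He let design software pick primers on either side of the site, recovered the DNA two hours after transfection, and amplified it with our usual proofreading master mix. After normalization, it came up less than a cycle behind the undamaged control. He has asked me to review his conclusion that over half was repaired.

Unrepaired DNA could give this result, because polymerases can copy through thymine glycol. He should repeat the assay with non-proofreading Taq and a primer that places its penultimate A opposite base 72 and ends opposite 71. That overlap should hold damaged DNA back by about five or six cycles. Both changes matter, since proofreading would leave only about one cycle. The best endpoint may vary with sequence, so he should compare endings opposite 73 through 70 on pure damaged and undamaged substrate before interpreting the cell samples.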